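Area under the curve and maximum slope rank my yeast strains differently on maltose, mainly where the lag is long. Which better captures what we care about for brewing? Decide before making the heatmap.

I'll use area under the curve for the heatmap. For brewing, I care about getting onto maltose promptly as well as using it quickly, and area reflects both. Maximum slope ignores the delay, so it flatters a strain that sits idle and then takes off, and it is more sensitive to noise.

I'll subtract the no-carbon control and integrate over one fixed window, starting with 48 hours, then check whether the ranking holds at 24 and 72 hours. A very long window would mostly reward plateau height. I'll scale to a reference brewing strain on each run and put lag and smoothed maximum slope in narrow columns alongside, so the disagreements stay visible.

The catch is that lag also depends on inoculum and preculture. If those weren't matched, or lag varies widely between replicates, slope is the safer ranking for now. A quick check is to rerun the discordant strains at equal density from both glucose and maltose precultures. A lag that disappears after maltose preculture points to slow switching, which still matters because wort glucose is used first.

Plate curves don't measure attenuation, so I'll take the best few strains, plus one with a long lag and steep slope, into small wort fermentations and follow weight loss and final gravity. That also catches poor maltotriose use.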